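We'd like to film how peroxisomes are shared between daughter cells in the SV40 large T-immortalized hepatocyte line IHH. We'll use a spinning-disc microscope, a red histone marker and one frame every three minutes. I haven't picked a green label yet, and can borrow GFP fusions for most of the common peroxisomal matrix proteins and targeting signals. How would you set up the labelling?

All those labels depend on the cell to deliver them. Labels bound for the same place can need different carriers, so they are interchangeable only if the host has every carrier. Where one is missing, its cargo stays outside and the organelle goes unseen.

Your fusions will use peroxisomal targeting signal 1 or 2 (PTS1 or PTS2), and IHH cells have no detectable PEX7, the PTS2 carrier. Expect PTS2-GFP or tagged thiolase to fill the cytosol, which you might blame on overexpression or an absence of peroxisomes.

Borrow GFP with a C-terminal PTS1, and confirm that its spots coincide with catalase staining. Good spots won't mean these are normal peroxisomes, though. Catalase import and β-oxidation work in IHH, while phytanic acid α-oxidation and plasmalogens are markedly deficient.

If your claim requires intact import, film HepG2 as well, checking the second route separately by thiolase staining. If it requires normal membrane plasmalogens, film control skin fibroblasts, and rely on HepG2 only after measuring your stock against them, because it can run very low.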